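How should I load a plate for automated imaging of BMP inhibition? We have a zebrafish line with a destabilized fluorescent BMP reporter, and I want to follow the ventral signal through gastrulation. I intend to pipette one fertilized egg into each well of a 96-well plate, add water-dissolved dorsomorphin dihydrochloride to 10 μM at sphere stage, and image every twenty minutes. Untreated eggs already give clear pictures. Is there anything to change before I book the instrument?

Take the chorions off before the embryos meet the drug. Leaving them on makes loading easy, but this salt, at your dose and stage, is reported to have a much smaller dorsalizing effect on intact embryos. Your imager could record a nearly unchanged reporter simply because inhibition was poor.

1. Thaw an aliquot of 10 mM aqueous stock stored at −80°C. Mix 5 μL into every 5 mL of E3, and prepare control medium with water.
2. Line the handling dishes and wells with a thin layer of 1% agarose in E3 to prevent sticking. In small wells, agarose can dilute the dose appreciably, so pre-equilibrate it with the matching medium. Check that you can still focus.
3. At roughly 3 hours post fertilization, swirl the embryos gently in 0.5 mg/mL pronase, including controls and extras. Stop when chorions begin to collapse, and rinse three times in E3.
4. Between sphere and dome, load the filled wells using a wide, fire-polished glass pipette. Carry over little liquid, keep the embryos away from air, and replace any that are damaged.
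5. Hold the plate at 28°C, in darkness between exposures.
6. At 85% epiboly, fix a subset overnight in 4% paraformaldehyde at 4°C, wash, and store in methanol for in situs. Look for loss of the ventral cyp26a1 domain specifically and for ventral spread of strong aldh1a2.
7. Let others grow to confirm elongation during early somitogenesis and abnormal tails the next day.

Expect moderate dorsalization, with some ventral fates remaining. If the response is slight, verify chorion removal first, since higher concentrations invite off-target effects.

This advice comes from one laboratory's observation, without numbers or a tested mechanism, and it does not establish the same problem for the free base in DMSO. If intact eggs would greatly simplify your workflow, divide one clutch into intact and dechorionated wells, each with drug or water, and compare how often and how severely they dorsalize.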